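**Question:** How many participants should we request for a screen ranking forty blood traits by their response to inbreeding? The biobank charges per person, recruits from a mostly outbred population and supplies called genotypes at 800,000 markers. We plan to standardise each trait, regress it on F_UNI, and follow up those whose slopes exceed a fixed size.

**Best answer:** Your threshold assumes that a proxy's slope approaches the true effect as the sample grows. When a proxy contains unrelated variation, more data just home in on a shrunken value.

F_UNI includes chance homozygosity at common SNPs, while inbreeding depression probably arises mostly from rare variants. These are better captured by F_ROH, the genome fraction in long homozygous runs. If F_UNI has twice its variance, your slopes could halve, and deserving traits would miss the cut.

Budget for an F_ROH analysis. In a pilot subset, sum each person's autosomal runs over 1.5 Mb, in kilobases, and divide by 3,000,000. Then request about N = [residual SD/(target standard error × SD(F_ROH))]². Tens of thousands may be too few. Since labs disagree about the estimators, check in the full sample that F_ROH takes most of the effect when both are fitted together.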